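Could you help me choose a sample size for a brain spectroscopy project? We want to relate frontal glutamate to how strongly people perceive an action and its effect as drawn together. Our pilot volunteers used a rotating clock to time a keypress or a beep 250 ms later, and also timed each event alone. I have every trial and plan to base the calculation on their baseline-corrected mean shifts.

Check what that score measures before sizing anything. Someone who reports the wrong event on 4% of trials shifts each mean inward by about 10 ms with no perceptual change. Your glutamate correlation could end up tracking mistakes.

Express the untrimmed pilot reports relative to the keypress, and compare three accounts per volunteer:

- The null fixes normal densities fA and fO from baseline means and variances (vA, vO), adding 250 ms for beeps.
- The false-report mixture fits one rate p, with (1 − p)fA + p·fO for presses and the reverse for beeps.
- Causal inference fits a prior c. Simulate 100,000 pairs (A, O) from those densities, with D = O − A and V = vA + vO + 10². Report A + D·vA/V and O − D·vO/V with probability q = cL/[cL + (1 − c)/250], otherwise the raw values. L is the Normal(0, V) density at D. Also try weighting by q.

Compare maximum-likelihood fits by AIC, treating gaps under 2.5 as ties. Calculate sample size with and without volunteers favoring the mixture, preregister that exclusion, and recruit enough to cover it.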